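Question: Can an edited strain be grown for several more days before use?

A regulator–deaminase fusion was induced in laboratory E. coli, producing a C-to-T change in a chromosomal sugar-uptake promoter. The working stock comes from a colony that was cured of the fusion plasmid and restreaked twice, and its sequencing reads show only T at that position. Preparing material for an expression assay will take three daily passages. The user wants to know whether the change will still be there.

Answer: It should be, so passage the strain normally. Edits can fade during prolonged induction of a mixed population, often after an early maximum, probably because less edited neighbors divide faster. That requires cells lacking the edit to be present. This stock descends from one purified colony in which every cell carries the change, and the editor is gone. Even if the strain grows slowly, it has no unedited competitors, and reversion over three passages is very unlikely. Keep a frozen stock, use routine sterile technique and run the assay as planned.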